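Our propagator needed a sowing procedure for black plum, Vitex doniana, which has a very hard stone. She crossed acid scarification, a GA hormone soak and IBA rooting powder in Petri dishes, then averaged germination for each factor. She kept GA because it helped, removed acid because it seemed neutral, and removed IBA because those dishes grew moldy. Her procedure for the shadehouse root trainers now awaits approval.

Both deletions are premature. Root trainers drain and dry between waterings, and treatments can rank quite differently there. GA may wash away unless scarification helps it enter, and powder that molds on wet paper may cause no trouble in potting mix. Her procedure could therefore perform no better than untreated seed while the discarded combination succeeds. These explanations are unconfirmed, and the pattern has not been established for black plum.

She should first reopen the individual combination counts, because a neutral average can conceal opposite effects. Approval should then wait for a sowing in normally watered root trainers, with about 70 stones apiece receiving nothing, acid, GA, IBA, acid with GA, or everything.

The acid time needs calibrating for this species. Scarified stones must be neutralized, washed and dried before their GA soak, then drained and dried before powdering. After at least two months, she should compare the proportions of sown stones with a live seedling, using a binomial model with a treatment-by-setting interaction across both datasets. The shadehouse ranking determines which steps stay.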